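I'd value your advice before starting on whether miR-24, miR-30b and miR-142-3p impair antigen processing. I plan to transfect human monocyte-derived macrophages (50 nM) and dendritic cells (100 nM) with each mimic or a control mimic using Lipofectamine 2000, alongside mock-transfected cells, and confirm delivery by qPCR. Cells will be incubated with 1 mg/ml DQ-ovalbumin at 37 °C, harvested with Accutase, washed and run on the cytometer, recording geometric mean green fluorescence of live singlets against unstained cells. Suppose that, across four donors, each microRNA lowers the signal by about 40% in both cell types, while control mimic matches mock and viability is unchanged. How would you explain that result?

The obvious reading is that all three microRNAs impair antigen proteolysis. DQ-ovalbumin is self-quenched and lights up when cleaved, so less green suggests less digestion. Your control mimic, mock and viability results also argue well against transfection stress or cell death as the cause.

But the cells have to take the protein in before they can cleave it, and the signal depends on both steps. A cell that internalizes 40% less and digests it normally would look just like one with normal uptake and slower digestion. Is that a realistic alternative? I think so. Ovalbumin enters through the mannose receptor and, especially at 1 mg/ml, by macropinocytosis. MicroRNAs can affect both receptors and the actin machinery, and miR-142-3p targets actin regulators. Your controls wouldn't expose this, because it would be a real, sequence-specific effect. Reproducing it across donors and cell types doesn't separate the steps either.

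I'd give a short pulse of DQ-ovalbumin together with Alexa Fluor 647 ovalbumin, whose fluorescence is largely independent of cleavage and pH, then wash and chase, with a 4 °C control for surface binding. If both signals fall in proportion, uptake explains it. If green falls relative to far-red, processing is impaired.

As it stands, you could say that each mimic reduces the accumulation of cleaved ovalbumin by about 40%, but whether that reflects uptake, processing or both would remain open.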